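A neuroscientist using astrocyte-selection beads naturally assumes that they deliver astrocytes. From juvenile mouse forebrain, they also deliver many cells of the myelin-forming lineage, probably through a shared antigen, and the resulting RNA profile blends the two.

A geneticist likewise expects GFAP-CreER to delete genes in glia. One such mouse line also reaches rare skin vessel cells, which become cancerous after certain deletions. Both tools select more lineages than their users have in mind.

Exercise

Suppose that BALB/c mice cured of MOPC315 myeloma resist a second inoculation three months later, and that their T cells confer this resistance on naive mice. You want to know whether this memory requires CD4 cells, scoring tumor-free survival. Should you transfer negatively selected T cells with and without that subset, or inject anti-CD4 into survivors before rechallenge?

Solution

Both designs remove cells by one marker, so both can catch any other bearer within reach. Separating donor cells exposes only the donor preparation. Injection also exposes the myeloma, the counterpart of the myelin and vessel cells. MOPC315 reportedly displays CD4, probably the reason anti-CD4 can hinder its growth. Survivors might therefore stay tumor-free despite losing their memory cells, which you would misjudge as unnecessary.

Prefer transfer, because an injected depleting antibody can attack a tumor from an unrelated lineage. Stain the challenge cells with the depleting clone first, both from culture and after growth in mice, and reconsider injection only if both are negative. Otherwise compare recipients of complete immune T cells, immune T cells lacking the CD4 subset, and naive T cells.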